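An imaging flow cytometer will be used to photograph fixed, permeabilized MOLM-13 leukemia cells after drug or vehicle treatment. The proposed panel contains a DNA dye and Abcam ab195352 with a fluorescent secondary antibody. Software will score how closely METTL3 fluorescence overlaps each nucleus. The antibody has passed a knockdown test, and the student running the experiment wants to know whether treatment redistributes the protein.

**1. Why might the overlap score mislead?**

As an immunofluorescence reagent, ab195352 mostly overlooks cytoplasmic METTL3, so cells can score as nuclear despite redistribution.

**2. Why is the usual validation insufficient?**

Knockdown only tests whether visible signal belongs to METTL3. Western blots use denatured protein, in which this antibody detects both pools.

**3. What should change?**

Substitute Proteintech 15073-1-AP, and verify that its cytoplasmic signal follows fractionation blots and tagged METTL3 staining. Support comes from a single laboratory, so make these comparisons using your own suspension staining protocol.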